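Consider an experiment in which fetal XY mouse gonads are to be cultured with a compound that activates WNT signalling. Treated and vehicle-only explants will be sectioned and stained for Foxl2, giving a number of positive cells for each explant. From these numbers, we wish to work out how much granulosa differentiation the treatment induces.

Staining registers expression, so the count is N = G + S, where G is Foxl2-positive granulosa cells and S is other positive cells, including supporting-like cells. Those expand and gain Foxl2 in XY Znrf3-null C57BL/6J gonads, but expansion is unestablished in treated explants.

Run Foxl2/Pax8/Sox9 RNAscope on a few treated and control explants, confirming that weak Pax8 exceeds negative-control background. Let f be the fraction of counted cells carrying any Pax8. Because Pax8 separates the types imperfectly, N(1 − f), like N, is only marker-defined. If both support the same conclusion, keep N. Otherwise, try co-staining every explant and reporting both groups separately.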